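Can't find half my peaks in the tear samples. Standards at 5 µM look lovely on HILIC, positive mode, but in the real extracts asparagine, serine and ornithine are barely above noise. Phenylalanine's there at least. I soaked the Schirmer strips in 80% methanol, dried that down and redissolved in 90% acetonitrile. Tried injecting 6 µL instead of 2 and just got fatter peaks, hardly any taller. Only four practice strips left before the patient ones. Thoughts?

My best bet is that they aren't redissolving. Asparagine, serine and ornithine dissolve poorly in 90% acetonitrile, especially from a salty residue, whereas phenylalanine copes better. Dissolve the residue in 10 µL of water, vortex, add 30 µL of acetonitrile, spin and inject 2 µL. Your 6 µL result suggests the injection was already overloading the separation.

Before using another strip, try this on the original dried-down tubes if you kept them. Then compare an extract, the same extract spiked with 5 µM standards, and standards alone in matching solvent.

- If the native peaks return, it was solubility.
- If the spike gives much less signal than the standards alone, suspect suppression by tear salts. Sodium's broad band can suppress polar amino acids eluting in or after it, while early phenylalanine may escape. Locate it by its formate cluster at m/z 226.95, then dilute threefold or flatten the gradient to separate them. Judge improvement by spike response rather than sodium adduct areas, which may grow as suppression eases.
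- If the spike looks fine but native peaks stay small, suspect extraction or too little material. Cut up the wetted strip, shake it in 100 µL of water for ten minutes, then add 400 µL of methanol.

Halve practice strips lengthwise for paired comparisons, and test recovery on spiked blank strips. Run an unspiked blank too, and wear gloves, since fingerprints are rich in serine and ornithine. For patients, record wetted length and add labelled standards before extraction. If sensitivity remains poor, use AccQ-Tag derivatisation with reversed phase.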